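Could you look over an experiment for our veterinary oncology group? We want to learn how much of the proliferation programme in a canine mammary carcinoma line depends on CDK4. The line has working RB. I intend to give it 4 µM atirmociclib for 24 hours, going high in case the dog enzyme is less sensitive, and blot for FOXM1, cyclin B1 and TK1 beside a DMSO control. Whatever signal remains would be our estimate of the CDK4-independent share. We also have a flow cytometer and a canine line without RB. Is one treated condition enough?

A quick two-lane blot could label protein as CDK4-independent when a smaller dose of the same drug would have removed it. In RB-proficient human prostate cancer cells, a day of atirmociclib lowers E2F-regulated proteins at modest doses, but several come partway back at 4 µM. Your dog cells may or may not follow suit, and one concentration cannot tell you.

Here is what I would do.

1. Confirm that your antibodies recognise the canine proteins.
2. Treat triplicate cultures for 24 hours with vehicle and with 0.1, 0.3, 1, 2 and 4 µM atirmociclib, keeping DMSO equal. The lower doses are the most valuable addition, since they show whether 4 µM really gives the weakest bands.
3. Put your RB-deficient line through the same series. Also run a series of a more selective CDK4 inhibitor, such as AU2-94, which lowers these markers progressively in the prostate cells.
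4. Divide each harvest. Fix one portion and stain its DNA for cytometry. Blot the other for phospho-RB and your three proteins, normalising to total protein. You need both measurements, as bands can recover without an obvious increase in G2/M cells.
5. Measure growth of both lines in parallel plates at the same doses. Inhibition of the line without RB warns you against crediting the effect to the CDK4–RB pathway.
6. Plot each protein against dose, showing every replicate and imposing no falling curve. Keep a reproducibly stronger band at the top dose in the data.

Reducing the dose is a practical way to study CDK4, though some action on other kinases may persist, so describe the leftover signal as what remains under that treatment.

Stay with 4 µM if the markers remain low, G2/M does not rise and the RB-deficient cells grow normally. If any of those tests fails, make your estimate at a lower concentration that suppresses the markers and arrests the cells in G1.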